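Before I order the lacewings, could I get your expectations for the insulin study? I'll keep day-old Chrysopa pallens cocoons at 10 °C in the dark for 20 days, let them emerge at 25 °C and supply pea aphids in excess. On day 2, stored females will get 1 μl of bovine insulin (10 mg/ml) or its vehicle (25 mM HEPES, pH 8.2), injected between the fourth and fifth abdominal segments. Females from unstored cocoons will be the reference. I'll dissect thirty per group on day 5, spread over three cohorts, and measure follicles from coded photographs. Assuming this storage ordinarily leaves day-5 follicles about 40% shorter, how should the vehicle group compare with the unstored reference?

I picture the insect spending twenty days in her cocoon, barely developing but slowly using reserves. She warms up, completes metamorphosis, emerges and starts eating aphids. Could she catch up by day 5? Your 40% figure already includes that recovery, provided age is counted from emergence in both groups.

On day 2 she meets something the reference female doesn't: she is restrained, punctured and given 1 μl of buffer, very roughly 5–10% of her body mass. Within minutes the weak HEPES is diluted into her haemolymph and the wound starts to clot. Over the next hours she clears the extra fluid, mounts a wound response and probably resumes feeding. To shorten her follicles much further, this would have to cost a substantial part of her three remaining days of yolk deposition. With excess prey, a few lost hours seems likelier, and nothing in the buffer should stimulate her ovaries.

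At dissection she should still be an ordinary cold-stored female. I expect vehicle follicles to be about 40% shorter than the unstored reference, or roughly 0.6 times the length, perhaps slightly less because of the injection. That makes them the right baseline for judging rescue by insulin.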